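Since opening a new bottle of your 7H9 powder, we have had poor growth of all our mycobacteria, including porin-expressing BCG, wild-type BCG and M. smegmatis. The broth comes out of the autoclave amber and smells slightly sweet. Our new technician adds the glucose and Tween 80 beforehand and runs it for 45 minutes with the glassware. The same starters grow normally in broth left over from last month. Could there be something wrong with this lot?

The likeliest cause is autoclaving the glucose in the broth. Heated with phosphate and amino compounds for 45 minutes, it browns and forms inhibitory products, which fits the amber color, sweet smell and poor growth of every strain. Prolonged heating can also degrade Tween 80, releasing toxic oleic acid.

Please discard that broth and remake it from the same bottle:

- Dissolve 4.7 g in 900 mL of purified water, with 2 mL of glycerol if you normally use it.
- Autoclave at 121°C for 10 to 15 minutes, separately from the glassware, and remove it promptly.
- Cool to about 45°C, then add 100 mL of ADC or OADC and 2.5 mL of filter-sterilized 20% Tween 80.
- Both enrichments already supply glucose. For albumin-free broth, substitute 10 mL of filter-sterilized 20% glucose and 90 mL of sterile water.

The autoclaved base should be almost colorless to very pale amber. To check the lot, inoculate M. smegmatis at OD600 0.05 into the remade broth and last month's broth. Matching growth over the next day or so would point to the preparation.

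If the remade broth still fails, try fresh supplements and well-rinsed glassware. If that doesn't help, the powder is caked or discolored, or the base darkens when autoclaved alone, send us the lot number so we can investigate.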